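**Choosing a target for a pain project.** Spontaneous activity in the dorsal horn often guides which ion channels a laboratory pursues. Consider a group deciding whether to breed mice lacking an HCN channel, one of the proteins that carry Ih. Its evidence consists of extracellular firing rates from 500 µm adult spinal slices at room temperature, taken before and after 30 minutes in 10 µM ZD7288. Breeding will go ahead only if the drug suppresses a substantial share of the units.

Deciding from these rates could discard a good target, because such tissue can need 70–90 minutes before Ih is nearly abolished. Repeat the recordings with a 90-minute application, and base the decision on its closing five minutes.

Support for this interval is limited, so let the current itself settle the timing. Under voltage clamp at matched depth, temperature and flow, apply 1.5-second steps from −60 to −130 mV. Track steady-state minus instantaneous current, I, and select an exposure where 1 − I(t)/I(baseline) has reached a plateau near unity.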